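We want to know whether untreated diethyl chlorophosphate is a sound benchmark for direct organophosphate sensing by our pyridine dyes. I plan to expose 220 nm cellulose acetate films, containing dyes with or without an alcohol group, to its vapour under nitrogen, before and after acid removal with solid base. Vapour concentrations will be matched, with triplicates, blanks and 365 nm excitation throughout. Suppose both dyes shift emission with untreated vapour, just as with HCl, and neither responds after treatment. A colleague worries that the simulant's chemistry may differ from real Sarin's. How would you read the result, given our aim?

I would conclude that untreated diethyl chlorophosphate is not a sound benchmark for direct organophosphate sensing by these films. The response is best explained by acid in the vapour protonating the pyridine.

Diethyl chlorophosphate readily hydrolyses with traces of water to give HCl, and your untreated vapour produces the same shift as HCl itself. Removing the acid abolishes that shift at a matched vapour concentration, so loss of simulant on the base does not explain it. The dye without an alcohol also responds, which shows that the signal does not need alcohol phosphorylation and subsequent cyclisation.

Your colleague is right that Sarin's P–F bond reacts differently from the simulant's P–Cl bond, and that would matter if you were predicting the response to Sarin. Your question, however, is what triggers the dyes in this particular benchmark, and you are testing that material directly. No behaviour of Sarin could change the finding. Use acid-scrubbed vapour with an HCl control for future benchmarking, and report the present emission shifts as acid responses.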